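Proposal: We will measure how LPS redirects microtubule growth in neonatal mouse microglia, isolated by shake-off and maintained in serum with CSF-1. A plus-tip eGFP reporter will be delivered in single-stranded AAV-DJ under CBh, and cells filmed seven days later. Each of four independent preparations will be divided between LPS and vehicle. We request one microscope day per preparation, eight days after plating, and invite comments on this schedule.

Review: Variation between litters is adequately handled, because every preparation supplies its own control. My concern is that all the bookings hang on a lag that seems to have been assumed. A waiting time borrowed from a method's general record may be far from right for one version in one setting, and an excessive wait gives no sign that it was unnecessary.

The borrowed figure here is the week usually allowed for single-stranded AAV. It may be about three times too long. The applicants would spend five extra days on every replicate, and measure the LPS response in older cultures whose baseline may have drifted.

For reasons not understood, AAV-DJ can transduce these cells readily. At 5 × 10^4 genomes per cell, it can yield faint, homogeneous expression suited to comet tracking within two days, without a detectable rise in inflammatory markers. Neither mRNA nor a specialised capsid need then be bought to save time. As this comes from one laboratory and experience elsewhere is mixed, a pilot should precede firm bookings.

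Please test that dose and threefold above and below it, retaining the lowest that gives discrete comets in five-minute movies. Check Nos2, Ptgs2 and Il1b in untreated, virus-only and LPS wells, and confirm that transduced cells still respond to LPS. If these checks pass, add virus one day after plating and book the microscope for day three.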